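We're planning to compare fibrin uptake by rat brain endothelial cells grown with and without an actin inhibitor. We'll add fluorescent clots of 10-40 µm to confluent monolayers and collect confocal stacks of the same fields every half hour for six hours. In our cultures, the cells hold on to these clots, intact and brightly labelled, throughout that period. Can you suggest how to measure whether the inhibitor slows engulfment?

Your clots stay intact and visible on the monolayer for the whole recording, so each one can be followed to the endpoint. Sampling time becomes a problem when such clots are injected into the rat carotid and sought in the brain a day later, by which time they can be undetectable. Your six-hour culture experiment can use an ordinary uptake analysis.

Label the cell membrane, add equal numbers of clots to inhibitor and vehicle wells, and choose fields before uptake begins. Identify every cell-associated clot in the first stack and record its diameter. In subsequent stacks, use orthogonal views to classify it as surface-bound, partly wrapped or fully enclosed, with the scorer blind to treatment.

At each time, divide the number fully enclosed by the number you began tracking. Compare these curves between treatments within similar size ranges, using independent cultures as replicates. A later rise in the inhibitor wells indicates slower engulfment. Go ahead with the half-hourly stacks over the full six hours.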